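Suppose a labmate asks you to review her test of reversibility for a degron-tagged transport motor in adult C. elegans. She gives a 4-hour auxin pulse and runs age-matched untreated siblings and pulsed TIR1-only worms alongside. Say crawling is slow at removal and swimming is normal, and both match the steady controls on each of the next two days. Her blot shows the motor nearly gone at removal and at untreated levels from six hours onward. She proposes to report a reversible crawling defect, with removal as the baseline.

She should report the reversible crawling defect as proposed. A baseline at removal becomes misleading when a motor returns slowly and a function responds late. That happens with kinesin-1 in adult worms, where swimming can appear intact as auxin is withdrawn and be strongly impaired a day later, even as crawling recovers. Whether prolonged shortage or lasting damage is responsible remains unsettled.

Her motor, however, is back at untreated levels within six hours, so the following days are not a period of continued depletion. Both behaviours also match the controls on those days, which leaves no sign of damage outlasting the pulse. When the protein returns and nothing worsens, washout can be read as recovery. She can finish with the ordinary analysis.

1. She should normalise each motor band to its loading control and express it relative to untreated worms from the same time. This documents both the loss and the return.

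2. She should plot crawling for all three groups at removal and on both later days, showing independent batches. The difference from controls at removal is the defect produced by the end of the pulse.

3. She should compare each later value with controls of the same age and give the uncertainty in that difference. Their steady performance means that there is no decline from ageing, leaky degradation or auxin toxicity to sort out first.

4. She should show swimming in the same way and say that it was normal at the times tested. That statement applies to this pulse, since a short exposure can end before a defect appears.

There is no reason to shorten the pulse or lower the dose, because the protein already comes back fully. A map of onsets under continuous auxin is also unnecessary, because nothing worsens and her claim does not depend on which behaviour fails first. Approve the conclusion that brief loss of this motor slows crawling reversibly.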